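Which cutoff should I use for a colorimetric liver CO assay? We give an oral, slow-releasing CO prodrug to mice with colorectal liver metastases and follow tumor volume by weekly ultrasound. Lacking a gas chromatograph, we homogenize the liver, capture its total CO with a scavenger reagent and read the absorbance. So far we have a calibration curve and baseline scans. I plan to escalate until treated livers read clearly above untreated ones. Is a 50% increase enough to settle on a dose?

I wouldn't let any absorbance cutoff settle it. Your reagent collects the liver's own CO along with whatever the drug contributed, just as headspace chromatography would. The native pool is large and differs among animals, while a slow donor may add only a little at any moment. Tumors can therefore respond at a dose your assay cannot distinguish from no treatment, and a 50% rise might require far more drug than you need.

Let the ultrasound decide. Start with about six mice per group for two to four weeks, pairing every dose with an equimolar amount of CO-depleted product so that effects of the leftover molecule aren't credited to CO. Regress log volume on day, treatment and day×treatment using generalized estimating equations, with mouse as the cluster. Agree beforehand on how much slowing matters. Take the lowest dose that achieves it, has an interaction confidence interval (95%) entirely below zero, and passes your weight, clinical and carboxyhemoglobin checks.

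Liver CO earns a role in selection only if you show that it tracks response in this model.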